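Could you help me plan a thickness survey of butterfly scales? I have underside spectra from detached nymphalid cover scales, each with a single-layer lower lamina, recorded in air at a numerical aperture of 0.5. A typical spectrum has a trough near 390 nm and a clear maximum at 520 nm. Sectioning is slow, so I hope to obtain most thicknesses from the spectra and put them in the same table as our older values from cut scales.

Calibrate before merging those values. A plain optical fit tends to exceed sectioned thickness by 20–25 nm, because measured features sit 40–80 nm redward of ideal predictions. Your table could otherwise show a biological difference that merely reflects technique. The cause is unresolved, and neither tilt nor metal coating explains it.

Start with d = λ(m + ½)/(2n·cosθ), using index n = 1.56, order m = 1 and a mean internal-angle cosine of about 0.975 for your objective. Your maximum gives 256 nm, so provisionally expect 231–236 nm in section.

Next, section some measured scales spanning your thickness range. View each edge where tilting switches the visible face from upper to lower, taking at least twelve readings across three scales per sample. Fit one thickness offset, verify it on specimens you held back, and subtract it from the remaining optical estimates.

That verification matters because laboratories have not all found the same shift. My figures are starting estimates for laminae of 90–260 nm and wavelengths of 400–700 nm.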